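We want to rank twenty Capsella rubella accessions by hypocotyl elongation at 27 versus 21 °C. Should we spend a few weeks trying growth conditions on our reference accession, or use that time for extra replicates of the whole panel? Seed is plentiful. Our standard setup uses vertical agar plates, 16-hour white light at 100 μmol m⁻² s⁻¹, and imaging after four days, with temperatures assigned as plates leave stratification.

Your ranking would measure sensitivity to one cue at just one setting of another that controls the same growth. In such designs, genotypes can differ because of how they handle the background cue, and their order may change when it does.

In Columbia Arabidopsis, your settings allow barely any warm response, while a mutant lacking the blue-light receptor CRY1 responds strongly. In dim light, or after a cool start, wild type responds strongly and overtakes the mutant in percentage terms. The evidence for that reversal is narrow and its cause unknown, so for Capsella it is only a suspicion. Still, you could end up calling most accessions insensitive to warmth, and crowning one that merely senses light poorly. Extra replicates wouldn't reveal that.

Take the first option, and test intensity, schedule and day length in combination. In long days, try 10, 40 and 100 μmol m⁻² s⁻¹ from germination. Add a set at 100 that spends four days at 21 °C before half moves to 27 °C for four more. Include a week of bright 8-hour days, in which warmth can triple Arabidopsis hypocotyl length. Measure at least 30 seedlings per group in three biological replicates. If Capsella behaves like its relative, your standard setup should be among the weakest. Run the panel in a regime where the reference responds strongly, and report the ranking as specific to it.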